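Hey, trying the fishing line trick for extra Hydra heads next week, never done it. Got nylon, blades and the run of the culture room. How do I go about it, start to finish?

You thread the line through the body column, leave it for about 12 hours, then pull it out and watch the wound. Take the original head off too, because it suppresses new ones. Only a fraction will respond, so start with about 30 animals, plus ten to practise on.

Use Basel, or failing that 105. Avoid AEP and its derivatives, including most transgenic lines, because they may give no extra heads even with good technique. Pick large, budless polyps, unfed for a day or two. You'll also need fine forceps, a dissecting scope, a glass pipette and Hydra medium. Use nylon of about 0.3 mm, and cut 1 to 2 cm lengths on a steep slant to make a point. Rinse them in 70% ethanol, then thoroughly in medium.

Start in the evening so that removal falls in the morning. In a shallow dish of medium, steady a polyp with forceps and push the point crosswise through both walls at mid-body. A bed of 2% agarose helps stop it skating, and a fine insect pin can make a pilot hole. Slide the animal to the middle of the line, let it extend, then cut off the head just below the tentacles, and the foot too. Threading first gives you more to hold. Leave each in its own well at 18 to 20 °C, fully submerged, and note the time.

Next morning, record and set aside any that escaped, and gently slide the rest off into fresh medium. Keep them unfed, change the medium daily, and watch for a week. Expect the ends to regenerate in two to three days, and look for bumps and tentacles at the puncture from about day three. Score lone tentacles separately from full heads with a mouth. Anything that grows a foot and detaches is a bud.

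Alongside, run equally trimmed animals with the line pulled straight out, which should give fewer ectopic tentacles, and threaded intact animals, which should just heal. If many escape, flatten the nylon ends with forceps after threading. If they tear, go thinner. If they stay on but grow nothing, confirm the strain and check that the whole head came off, then try 18 to 24 hours.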